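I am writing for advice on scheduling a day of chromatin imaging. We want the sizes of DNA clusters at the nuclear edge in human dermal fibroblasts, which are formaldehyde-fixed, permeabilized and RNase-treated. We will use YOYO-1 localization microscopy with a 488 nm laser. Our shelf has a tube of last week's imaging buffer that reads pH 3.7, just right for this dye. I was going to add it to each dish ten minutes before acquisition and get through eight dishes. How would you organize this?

Leave that tube on the shelf, because reaching pH 3.7 in one step is likely to deform your clusters. Fixation does not prevent this. Even plain acidified water takes away roughly two fifths of nuclear volume in ten minutes, although that estimate comes from just one cell line. You would also face high background and rapid bleaching.

Build the day around letting each dish acidify itself.

1. Start early with 45–60 minutes in 12 nM YOYO-1, then wash.
2. Take baseline confocal stacks of marked nuclei.
3. For each dish, freshly combine PBS, 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase, and seal it in. Stagger the dishes to match your acquisition time.
4. Follow an extra dish with a pH probe. It should pass below 4 at about three hours and approach 3.7 by five.
5. Acquire at 1–2 kW/cm² when fluorescence is down by about 80% and molecules flash individually.
6. Remeasure the marked nuclei. Stable volumes are reassuring, although confocal images cannot vouch for the smallest clusters.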